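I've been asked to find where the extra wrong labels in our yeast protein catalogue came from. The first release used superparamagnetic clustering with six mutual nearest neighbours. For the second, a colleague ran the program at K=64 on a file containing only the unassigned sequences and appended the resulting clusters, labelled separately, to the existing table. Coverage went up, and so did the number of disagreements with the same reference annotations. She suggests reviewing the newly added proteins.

Only unassigned sequences went into the K=64 run. I would hesitate to blame newcomers if everything had been reclustered, because a much larger K adds links to established families, and their members can then supply most of the new errors. Here those proteins never entered the second graph. Their clusters, labels and reference are unchanged, so their error count is unchanged too. The additional disagreements must belong to the appended proteins, and my colleague is right. I'll list the additions that conflict with the reference and inspect their alignments.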